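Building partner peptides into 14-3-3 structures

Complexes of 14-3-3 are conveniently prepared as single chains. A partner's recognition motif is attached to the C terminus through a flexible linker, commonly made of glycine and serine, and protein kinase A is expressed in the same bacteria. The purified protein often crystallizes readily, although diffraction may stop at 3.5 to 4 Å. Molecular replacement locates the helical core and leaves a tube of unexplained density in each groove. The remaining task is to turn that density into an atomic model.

The serine in the linker deserves attention. If it lies just before the motif's arginines, it resembles a normal site read backwards. Overexpressed kinase can apparently phosphorylate it, and the segment can then occupy the groove in reverse. The phosphate fills its usual pocket but belongs to a residue about five positions early. Copying a known complex would get both register and direction wrong, with few side chains visible to expose the error.

1. List all serines and threonines in the tail, and mark arginines two or three positions away on either side.

2. Calculate maps before adding peptide. An isolated peak may be sulfate.

3. Locate the conserved C-terminal tryptophan of every nearby subunit, including symmetry mates, since tails often bind neighboring dimers.

4. Measure from each tryptophan's alpha carbon to that of the bound residue. A candidate n positions later reaches about 3.5 × n Å at most. Long distances exclude early candidates, but short ones cannot exclude a later site on a looping tether.

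5. Trace the connection, count the residues it holds, and note which end of the groove it enters. This step carries most weight, because a continuous path too short for the intended site points to the linker.

6. Build each feasible candidate in both directions, separately for each groove. Refine them identically and compare omit density, connectivity, geometry and bulky side chains.

7. Establish phosphate number and location by mass spectrometry, remembering that modification does not prove binding. A stronger test is to replace the linker serines with glycine or alanine and see whether the density changes.

If the models remain indistinguishable, keep only the supported backbone and phosphate and report the ambiguity. Evidence for reversed binding is thin, so the consensus site remains a reasonable first hypothesis. Design new linkers without serine or threonine.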